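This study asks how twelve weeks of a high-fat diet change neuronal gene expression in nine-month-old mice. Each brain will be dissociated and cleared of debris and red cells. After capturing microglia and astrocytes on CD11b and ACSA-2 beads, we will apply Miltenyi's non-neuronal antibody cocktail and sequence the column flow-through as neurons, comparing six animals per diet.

First, test a pilot flow-through by RT-qPCR for Cldn5, Pecam1 and Olig2 against Map2. The cocktail can achieve 90% purity or better, but leftover endothelium or oligodendrocytes could masquerade as a diet effect. If endothelium remains, we will add 10 µL of CD31 MicroBeads alongside the anti-biotin beads. For oligodendrocytes, we will try anti-O4 depletion before the cocktail. Laboratories report mixed results, so we will retest after either change. Because recovery may be only tens of thousands of cells, we will measure yield and use low-input libraries throughout if RNA is scarce.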